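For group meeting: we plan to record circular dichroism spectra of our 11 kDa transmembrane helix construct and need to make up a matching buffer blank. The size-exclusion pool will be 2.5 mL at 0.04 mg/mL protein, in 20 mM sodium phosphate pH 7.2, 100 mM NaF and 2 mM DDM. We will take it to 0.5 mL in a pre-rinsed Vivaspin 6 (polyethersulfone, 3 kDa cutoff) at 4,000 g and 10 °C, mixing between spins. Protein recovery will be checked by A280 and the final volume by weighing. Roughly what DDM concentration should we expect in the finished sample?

We are reducing the volume fivefold, so the DDM could finish anywhere from 2 mM, if it passes freely, to 10 mM, if it all stays behind. The monomer is only 511 Da, but the critical micelle concentration is about 0.17 mM, and 100 mM NaF will lower that only a little. Over nine tenths of our detergent is therefore in micelles of roughly 70 kDa, which cannot cross a 3 kDa membrane. Concentrating that 1.83 mM fivefold and adding back the monomer gives about 9.3 mM.

Could we lose much more than that because micelles keep dissociating to replace escaping monomer? They do exchange quickly, but the filtrate can carry only the free monomer concentration. Our 2 mL of filtrate removes at most about 0.34 micromoles of the 5 we start with, and we have already allowed for that. If the tight membrane holds back some monomer too, we simply move closer to 10 mM.

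We might also lose detergent on the device. However, a monolayer on a few square centimetres amounts to nanomoles, and even a hundred times that area inside the pores would barely dent our supply. A concentrated layer against the membrane could hold more, but we are mixing between spins, and DDM remains soluble at 10 °C far above these concentrations. Weighing will tell us whether we overshot the volume.

That leaves the protein. At about 3.6 micromolar, with perhaps a hundred detergent molecules per chain, it binds around 0.4 mM DDM. This is retained just as empty micelles are, so it changes nothing if 2 mM is the pool's total. If that figure describes only the running buffer, bound detergent could add about 2 mM at the end, which would hardly register in the spectrum because DDM contributes little over the usual far-UV range.

We can be fairly confident of roughly 9 to 10 mM DDM, and we will make the blank at 9.5 mM in the same phosphate and fluoride buffer.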